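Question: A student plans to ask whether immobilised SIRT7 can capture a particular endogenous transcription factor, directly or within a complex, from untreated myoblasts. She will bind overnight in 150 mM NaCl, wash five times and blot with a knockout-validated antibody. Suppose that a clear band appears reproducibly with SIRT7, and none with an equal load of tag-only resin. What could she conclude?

Model answer: The bait is an enzyme, and the prey comes from cells in which related enzymes remain active until harvest. Such cells can turn a tightly binding substrate into a weakly binding product. With sirtuins, this probably accounts for some pull-downs that fail despite abundant input, and it is the reason for treating cultures with nicotinamide beforehand.

That effect misleads by hiding an association. It may have reduced the signal here, but the student has a specific band, and she is asking only whether capture occurs. Recovering more would leave the answer unchanged.

She can conclude that SIRT7 captures the factor from this lysate, although she has not shown direct contact or that the factor is a substrate. The untreated cells have answered her question, and no repeat with inhibitor is needed.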